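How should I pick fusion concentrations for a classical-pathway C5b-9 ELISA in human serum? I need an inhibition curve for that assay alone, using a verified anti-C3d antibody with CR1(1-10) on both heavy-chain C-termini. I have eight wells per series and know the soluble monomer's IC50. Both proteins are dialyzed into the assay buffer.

Buffer carryover often distorts such curves, but your dialysis removes that concern. Having two binders on one scaffold can also upset dose estimates, if the targets allow one to steady the other. That probably explains why this fusion is 6 to 12 times as potent as monomer in alternative-pathway assays, where convertases assemble on clustered C3b.

You are measuring only the classical pathway, whose convertases are built on C4b. There, in human serum, this format behaves about additively.

Simple domain counting will serve. Center eight threefold dilutions on half the monomer's molar IC50, calculating the fusion as intact protein. Run the monomer on the same plate at the same serum dilution, and expect a potency ratio near two.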